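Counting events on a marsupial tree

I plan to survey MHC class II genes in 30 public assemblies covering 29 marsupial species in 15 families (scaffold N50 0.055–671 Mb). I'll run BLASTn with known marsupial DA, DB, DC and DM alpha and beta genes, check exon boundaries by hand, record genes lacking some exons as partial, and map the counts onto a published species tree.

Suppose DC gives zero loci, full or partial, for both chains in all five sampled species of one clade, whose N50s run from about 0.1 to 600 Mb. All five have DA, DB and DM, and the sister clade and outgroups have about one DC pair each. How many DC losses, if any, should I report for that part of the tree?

Let's follow the material from DNA to tree and ask what could erase DC along the way. Extraction can shear DNA, library amplification can underrepresent GC-rich exons, and assembly can collapse or omit repetitive MHC sequence. That could hide a gene at an N50 of 0.1 Mb. Here, though, we would need both chains to vanish from five assemblies, including a chromosome-scale one, while DA, DB and DM survive. Fragmentation usually leaves some exons, and our manual check keeps those as partial genes.

BLASTn also filters out divergent sequences as it searches. Could DC have become unrecognisable? We recover it in both the sister clade and more distant outgroups, so every exon of both chains would need exceptional divergence in this clade alone. That is plausible for decayed remnants, which still mean loss, but unlikely for working genes. A translated search of the expected region in the best assembly could help distinguish deletion from decay.

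We should report one inferred loss of the DC pair, on the branch leading to the five species' common ancestor. Their shared absence is most simply inherited, and we cannot tell whether the two chains disappeared together or in succession.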